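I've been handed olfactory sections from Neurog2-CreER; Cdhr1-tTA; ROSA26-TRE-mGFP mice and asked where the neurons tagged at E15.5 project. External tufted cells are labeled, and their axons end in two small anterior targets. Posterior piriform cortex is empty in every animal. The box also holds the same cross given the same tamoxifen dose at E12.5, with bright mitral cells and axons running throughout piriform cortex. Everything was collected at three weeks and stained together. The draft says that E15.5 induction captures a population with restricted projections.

The claim rests on an empty target, so I need to know whether mitral axons would have shown up had their cells been tagged. That can fail when a reporter is barely detectable in one cell type. TRE-tdTomato-sypGFP has this weakness in main bulb mitral cells, and it gives the same misleading gap in every mouse. With an untested reporter, I would want an induction at the mitral peak and a repeat with a reporter at another locus.

But the mitral peak is E12.5, and those slides are already in the box. With the same drivers, reporter, dose, collection age and staining, mitral axons are bright in the very region that is empty after E15.5 induction. This reporter displays the cells I want to exclude. I can read the difference as an effect of induction time, and I don't need another cross.

I'll do the ordinary analysis.

1. I'll match section levels across animals and image both induction groups with the same settings.
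2. I'll classify labeled bulb neurons by layer and shape.
3. For each mouse, I'll calculate density as labeled cells divided by layer length, and composition as each subtype's count divided by all labeled cells. Bright membrane GFP fibers may obscure faint cell bodies, so I'll describe these as counts of visible cells.
4. I'll follow the axons from the bulb into both anterior targets, checking that the signal there doesn't come from locally labeled neurons.
5. I'll score each target in each mouse and put the two piriform images side by side in the figure.

The draft's reading stands. I'll write that E15.5 induction preferentially tags external tufted cells projecting to two small targets, with no projection detected in posterior piriform cortex.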